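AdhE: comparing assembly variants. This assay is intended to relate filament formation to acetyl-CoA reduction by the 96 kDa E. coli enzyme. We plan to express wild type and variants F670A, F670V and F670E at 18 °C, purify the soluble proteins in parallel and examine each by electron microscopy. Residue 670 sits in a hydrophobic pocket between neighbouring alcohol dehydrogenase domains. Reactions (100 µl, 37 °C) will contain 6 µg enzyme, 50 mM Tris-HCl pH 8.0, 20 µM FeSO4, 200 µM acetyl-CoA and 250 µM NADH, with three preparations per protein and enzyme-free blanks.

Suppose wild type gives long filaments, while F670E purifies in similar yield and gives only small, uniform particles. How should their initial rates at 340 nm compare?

Each reaction contains about 0.6 µM AdhE subunits, 20 nmol acetyl-CoA and 25 nmol NADH, giving a starting absorbance near 1.55 per centimetre. Iron exceeds enzyme about thirtyfold. One concern is that substrate could run out before a rate is recorded. At an illustrative 0.1–1 µmol/min/mg, NADH would fall by 6–60 µM per minute, lasting roughly 4–40 minutes. An initial slope is therefore measurable, although the faster case requires reading within the first half-minute or diluting the enzyme.

A second concern is that burying a glutamate could misfold the protein, so that lost activity would have little to do with assembly. Most of the preparation would have to be damaged to explain a large decrease. Similar soluble yield and small, uniform particles argue against that, since gross misfolding usually gives poor recovery or irregular aggregates. The substitution also targets a contact between subunits. Local changes around that contact remain possible, but global unfolding is unlikely.

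The remaining question is whether the separated particles would work equally well. Complete reduction consumes two NADH per acetyl-CoA, with acetaldehyde passing between aldehyde and alcohol dehydrogenase sites that the filament brings together. Escaped acetaldehyde would reach only tens of micromolar early in the reaction, well below the roughly millimolar concentrations typically needed for efficient reduction from solution. Losing the second step alone would at most halve NADH consumption at unchanged acetyl-CoA turnover. Losing contacts that support the active conformation could lower it further.

F670E should therefore show a clearly slower initial fall at 340 nm than wild type after blank subtraction, plausibly half the rate or less, although the exact factor must be measured. That would support a role for assembly in acetyl-CoA reduction, particularly if the activities of F670A and F670V track how much filament they retain.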